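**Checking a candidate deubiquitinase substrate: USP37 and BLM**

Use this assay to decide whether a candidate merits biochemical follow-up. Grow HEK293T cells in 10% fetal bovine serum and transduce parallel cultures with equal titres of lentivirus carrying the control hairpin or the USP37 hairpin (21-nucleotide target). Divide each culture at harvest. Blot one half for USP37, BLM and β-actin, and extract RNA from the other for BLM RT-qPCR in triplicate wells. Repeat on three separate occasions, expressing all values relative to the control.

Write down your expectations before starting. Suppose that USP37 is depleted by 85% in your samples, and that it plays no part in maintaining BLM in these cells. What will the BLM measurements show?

Only one USP37 hairpin is used, and any hairpin can repress other transcripts through partial matches to its seed sequence. To alter this result, however, it would have to hit BLM itself or something that appreciably controls it. Seed effects typically touch a small fraction of expressed genes, mostly weakly, so a substantial change in one protein chosen in advance is unlikely. Direct silencing would also usually show up in the RT-qPCR, and the matched control shares the stress of transduction.

Expect BLM protein and BLM mRNA both to remain at about 1.0 relative to the control. The USP37 band will fall to about 0.15, while β-actin stays steady. Individual BLM values may wander by roughly 10–25%, with no consistent direction across experiments. Average the triplicate wells first, and treat the three occasions as your replicates.

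A substrate that depended on USP37 for stability would instead show less protein with unchanged mRNA. With both measurements flat despite good depletion, BLM would not merit biochemical follow-up from this assay.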